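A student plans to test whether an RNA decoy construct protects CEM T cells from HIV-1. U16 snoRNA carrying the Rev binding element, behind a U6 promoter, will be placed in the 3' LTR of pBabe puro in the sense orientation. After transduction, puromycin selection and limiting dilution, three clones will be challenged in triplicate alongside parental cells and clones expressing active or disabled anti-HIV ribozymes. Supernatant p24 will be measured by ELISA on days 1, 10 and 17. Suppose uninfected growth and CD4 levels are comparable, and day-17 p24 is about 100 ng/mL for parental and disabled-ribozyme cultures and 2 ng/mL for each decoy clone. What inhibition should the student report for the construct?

Supernatant p24 measures virus production, so inhibition is the fractional reduction relative to unprotected cultures on the same day. Here that is 1 − 2/100, or 0.98.

The controls support attributing this to the construct. The disabled-ribozyme clones have also been through transduction, selection and cloning, yet produce as much p24 as parental cells. Comparable growth and CD4 levels argue against a shortage of cells or receptor. Agreement among three decoy clones, provided they arose independently, makes a fortunate integration site or an unusually resistant clone unlikely.

One might wonder which RNA is responsible. Because the cassette lies in the sense orientation in the 3' LTR, transcripts from the upstream LTR and the internal SV40 promoter will run through it, so some Rev binding element will be present in long vector RNAs as well as in the short U6 product. That would matter if the student were claiming potency per molecule of snoRNA, or that nucleolar localisation alone explains protection. The claim here concerns the construct, however, and all these transcripts are its products. If the long RNAs are inactive or reduce U6 output, that cost is already included in the measured p24. If they bind Rev and help, that benefit is included too. Neither possibility changes the figure.

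The student should average the triplicates within each clone and show the variation across the three clones, with the earlier time points and active-ribozyme cultures alongside. The day should be stated because differences in a spreading infection change over successive rounds of replication.

The result to report is about 98% inhibition of HIV-1 p24 production at day 17, a 50-fold reduction in all three decoy clones relative to both parental and disabled-ribozyme controls.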